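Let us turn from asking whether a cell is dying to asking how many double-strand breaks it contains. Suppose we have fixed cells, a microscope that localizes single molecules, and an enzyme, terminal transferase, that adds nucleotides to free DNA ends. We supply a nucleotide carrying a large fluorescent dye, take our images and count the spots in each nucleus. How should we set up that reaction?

Make the fluorescent nucleotide the majority ingredient, and give it all night. That means 50 micromolar dye-dUTP, 10 micromolar natural dNTPs altogether, and twelve hours at 37 degrees in a dark, humid chamber. A coverslip takes about 100 microlitres of buffered mix, including four of kit enzyme.

Why not use the familiar one-hour TUNEL assay with its excess of natural spacers? Picture two substrates racing for each end. The natural one apparently wins so often that some tails are finished without a single dye. Amid the shattered DNA of apoptosis, you would never notice. When you count breaks one by one, those ends simply vanish from your answer.

Now, that race is an inference, and we do not know what fraction goes missing. So take equally damaged samples, change the time and the dNTP level, and find where the count, less background, stops climbing. Leaving out the enzyme should give very little. Remember, too, that this advice concerns bulky dyes. A small analogue such as BrdUTP may not need it, and a different dye needs its own optimization.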